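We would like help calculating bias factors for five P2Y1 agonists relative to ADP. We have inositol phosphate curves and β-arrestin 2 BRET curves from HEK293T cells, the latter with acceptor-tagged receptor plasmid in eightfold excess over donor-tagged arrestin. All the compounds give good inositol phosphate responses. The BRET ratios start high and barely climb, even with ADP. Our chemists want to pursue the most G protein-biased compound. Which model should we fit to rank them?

Repeat the arrestin measurements at a suitable receptor level before fitting any model. Abundant P2Y1 recruits arrestin spontaneously, which can shrink an agonist's apparent efficacy to zero. Your nearly flat ADP reference suggests this has happened, and bias factors built on it would mostly rank noise.

1. Fix arrestin plasmid at a low amount with dependable luminescence. For a six-well screen, start with 100 ng and pair it with 1, 3, 10, 30, 100, 300 or 1,000 ng receptor, topped up with empty vector. Include arrestin alone. The breadth matters most, because ratios near your present one may all behave alike.

2. Expose every condition separately to vehicle, 10 µM ADP and 1–10 µM MRS2500, an inverse agonist, for 15 minutes.

3. Express readings as acceptor emission over donor emission. Subtract the arrestin-only value from vehicle for net basal BRET, and vehicle from each ligand for ΔBRET.

4. Reject levels where the baseline is elevated, ADP adds little and MRS2500 causes a clear decrease. Those suit inverse agonist work. Select the level with the strongest reproducible ADP increase, which will probably be among the smaller doses.

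5. Confirm that donor brightness is unchanged across the series and that basal BRET tracks receptor dose. It should level off against the acceptor-to-donor expression ratio, whereas a free acceptor control should remain weak and linear. Test for released agonist with 0.2 U/mL apyrase in separate baseline wells. A surviving signal does not entirely exclude local nucleotides, and apyrase will not spare you the dilution.

6. Collect new curves for ADP and all five compounds at the selected level, which is specific to your constructs and cells.

You can then fit the operational model. Within each pathway, subtract ADP's log(τ/KA) from each compound's value, and take the G protein difference minus the arrestin difference. A compound that remains flat while ADP responds well is then worth investigating for bias.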